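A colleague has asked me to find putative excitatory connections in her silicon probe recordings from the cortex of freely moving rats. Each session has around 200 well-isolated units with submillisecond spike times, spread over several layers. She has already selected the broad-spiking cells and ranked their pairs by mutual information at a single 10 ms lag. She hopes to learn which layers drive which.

I should separate her top pairs by correlation sign and build the map from the positive ones alone. An information score can't distinguish extra spikes from missing spikes, so even excitatory cells can yield many high-ranking anticorrelated pairs, most without a synapse. If they crowd her list, removing them should matter more than any adjustment for shared background activity.

The order of work matters, though. Delays between layers will vary, and her single lag could put a true connection on the negative side. I'll start with cross-correlations in 1 ms bins, locate each pair's peak lag, and rescore there. At that lag, I'll keep a pair only if the target's firing probability is higher after a source spike than after source silence. I'll tell her what fraction of the tail fails, and that failing is no proof of inhibition.

The case for filtering comes from simple model networks, and adding the lag search is untested. Before drawing arrows between layers, I'll simulate her rates and delays and compare yield at fixed precision with and without the filter.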